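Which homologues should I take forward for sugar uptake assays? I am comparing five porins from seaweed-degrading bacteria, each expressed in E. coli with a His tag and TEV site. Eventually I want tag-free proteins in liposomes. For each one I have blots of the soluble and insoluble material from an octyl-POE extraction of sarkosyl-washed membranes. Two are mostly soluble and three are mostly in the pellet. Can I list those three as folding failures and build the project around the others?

A shortlist drawn from those blots could discard good channels and wrongly label them misfolded. Washing with sarkosyl can stop a porin produced in E. coli from dissolving in a detergent that otherwise extracts it. Your transport survey might then cover only the proteins that tolerate the wash. A protocol's record in the source bacteria offers no guarantee.

Before dropping anything, go back to total membranes for each homologue. Compare washed and unwashed samples in your current detergent, in 1% SB3-14 and in 5% Elugent. Load the same proportion of every pellet and supernatant, and include the wash itself. Trying new detergents only on the old pellets may get you nowhere. The evidence here comes from a single porin, so test each of yours and keep sarkosyl wherever recovery is good.

You need the tags off, so also check digestion in each detergent. SB3-14 can look excellent on the blot and still knock out TEV.

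For candidates rescued by Elugent, start this way.

1. Disperse unwashed membranes with a homogeniser in 5% (v/v) Elugent, 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, plus EDTA-free protease inhibitors. Leave them rotating at 4 °C overnight.
2. Take the supernatant after an hour at 100,000 × g and add three volumes of detergent-free buffer.
3. Loop it over a nickel column overnight at 4 °C.
4. Rinse with buffer containing 0.25% Elugent and 30 mM imidazole, then elute by going to 250 mM.
5. Cut with His-tagged TEV at room temperature during overnight dialysis to 10 mM imidazole. Reapply to nickel and save the flow-through.
6. Move into a defined detergent by gel filtration. One option is 0.45% (w/v) C8E4, provided it suits your reconstitution.

These columns clear the inner membrane contaminants. Make your shortlist afterwards, using each purified protein's oligomeric state and its migration with and without boiling as evidence of folding.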